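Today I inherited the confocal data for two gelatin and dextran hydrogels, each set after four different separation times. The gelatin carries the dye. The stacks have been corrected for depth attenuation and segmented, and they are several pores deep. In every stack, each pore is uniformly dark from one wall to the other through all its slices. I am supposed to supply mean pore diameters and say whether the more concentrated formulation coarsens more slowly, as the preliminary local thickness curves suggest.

My first thought is whether anything besides wall spacing could hold one curve down. That happens when coarsening leaves droplets of dyed matrix within the pores, because the calculation takes them for walls and fits smaller spheres. It requires something bright inside a pore, however, and these interiors are dark throughout in both formulations at all four times. The nearest matrix voxel is therefore part of a real wall. There is nothing to reassign, and the ordinary analysis applies.

I'll use the masks as supplied, enter the voxel calibration and run local thickness on the dark phase with identical settings everywhere. Averaging over pore voxels gives one volume-weighted mean diameter per stack, and I'll name it that way in the legend. With several pores spanning the depth, a 3D measurement is reasonable.

Then I'll graph diameter against separation time, showing the variation among stacks. If the concentrated gel's curve rises more slowly by a margin beyond that variation, I'll report that it coarsens more slowly.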